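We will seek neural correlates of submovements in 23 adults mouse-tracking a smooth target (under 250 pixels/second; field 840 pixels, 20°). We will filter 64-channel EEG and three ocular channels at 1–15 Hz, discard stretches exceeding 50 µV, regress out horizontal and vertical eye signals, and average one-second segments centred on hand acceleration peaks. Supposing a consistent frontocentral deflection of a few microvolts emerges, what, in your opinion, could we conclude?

Averaging on hand acceleration peaks isolates activity with a consistent timing relative to submovements. These occur roughly once to a few times per second, so each participant should contribute hundreds of events or more, enough to resolve a few microvolts. Twenty-three participants is a reasonable sample for establishing consistency.

The main alternative to consider is eye movement, because the tracking errors that prompt hand corrections can also prompt catch-up saccades, and small ones would survive the 50 µV threshold. However, at 42 pixels per degree, the target moves at under about 6° per second, comfortably within the range of smooth pursuit, so such saccades should mostly be around a degree or less. That produces very roughly 10–20 µV beside the eyes, of which only a small fraction reaches frontocentral sites, and almost none reaches the midline for horizontal movements. Regression removes most of that fraction, and opposite movement directions tend to cancel in the average. The brief saccadic muscle spike does not cancel in this way, but it is strongly attenuated by the 15 Hz cutoff, as is most neck and scalp muscle activity. The likely ocular residue is well below a microvolt and would be largest near the eyes, so it is a poor explanation for a frontocentral peak of a few microvolts.

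That location is compatible with sources in medial frontal and motor areas. The average does not identify the computation involved, since visual error, the corrective command and sensory feedback all occur close to the acceleration peak, but the stated aim of finding a correlate does not require separating them.

In my opinion, you could reasonably conclude that submovements during smooth tracking are accompanied by a consistent, time-locked cortical potential over the frontocentral scalp, which is the neural correlate you set out to find.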